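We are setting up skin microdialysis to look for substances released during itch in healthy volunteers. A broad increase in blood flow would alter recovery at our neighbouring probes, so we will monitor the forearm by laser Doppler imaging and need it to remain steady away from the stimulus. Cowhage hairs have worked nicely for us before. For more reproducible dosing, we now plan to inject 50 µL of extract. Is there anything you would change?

I would change the agent, because your experience with the hairs will not carry over. Injected cowhage apparently recruits deeper mechano-insensitive C-fibres, causing a flare about tenfold larger that could cover your neighbouring probes. Either keep the spicules or inject 50 µL of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL). Keep BAM8-22 that dilute. It should then cause no widespread flare, although local histamine release could show in your samples. Support for these doses is limited, so first scan pilot injections beside vehicle and histamine sites, with the probes in place.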